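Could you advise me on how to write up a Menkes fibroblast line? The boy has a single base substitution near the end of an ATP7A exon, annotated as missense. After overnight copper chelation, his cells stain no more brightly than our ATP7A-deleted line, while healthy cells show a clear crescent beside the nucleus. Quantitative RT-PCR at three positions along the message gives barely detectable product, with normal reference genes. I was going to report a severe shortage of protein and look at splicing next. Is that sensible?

Go ahead with the splicing work, and report the staining as consistent with a severe shortage of ATP7A. Blank staining is misleading when a missense line has normal transcript, because a full complement of protein can spread away from the Golgi and fade into background. Your line has almost no message at any of three positions. It has very little template for making protein, so there is no reason to suspect a normal pool hidden in the cytoplasm.

Amplify cDNA with primers in the exons flanking the substitution, run healthy cDNA alongside it, and sequence every product. A change near an exon boundary can cause skipping or the use of another splice site. Check whether any altered product introduces a premature stop codon, which could explain the scarce RNA through nonsense-mediated decay.

Describe the defect as reduced transcript, and add a splicing mechanism only if the sequences support it. Avoid calling the line a complete null, since a trace of correctly spliced message could still yield protein below your detection limit.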